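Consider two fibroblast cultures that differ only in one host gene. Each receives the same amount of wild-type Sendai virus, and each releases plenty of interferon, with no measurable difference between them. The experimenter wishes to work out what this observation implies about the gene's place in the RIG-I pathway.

Start from how the signal is made. Viral RNA activates RIG-I, which signals through MAVS to IRF3, IRF7 and NF-κB, while the viral C and V proteins oppose the response. Secreted interferon is the net outcome.

Removing MAVS cuts every branch, so the loss is obvious. Removing a side contributor leaves other routes working, and its absence shows only if it limits output under those conditions. A large signal therefore does not establish sensitivity.

Three requirements follow. First, because the virus helps set those conditions, change it. Compare established C- or V-deficient strains with wild type at one dose and time, and add Newcastle disease virus and protein-free, in vitro-transcribed double-stranded RNA delivered by transfection. Second, because a net outcome can hide a failed branch, read each one, using IRF3 dimers, early non-α4 IFNα transcripts for IRF7, and IL-6 with DNA binding for NF-κB. Third, because cultures can drift apart, confirm defects by restoring the gene.

Antagonism remains a proposed explanation, and only TRAF6 provides a precedent. Until these checks are done, the gene's role is undecided.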